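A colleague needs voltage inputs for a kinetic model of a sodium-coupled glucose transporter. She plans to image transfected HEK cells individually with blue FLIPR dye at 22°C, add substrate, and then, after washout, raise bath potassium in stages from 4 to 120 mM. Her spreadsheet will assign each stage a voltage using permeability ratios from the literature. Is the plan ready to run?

The conversion needs changing. In some HEK cultures, Goldman-Hodgkin-Katz calibration with borrowed ratios loses a third to a half of each voltage change, probably by overweighting other ions, while Nernst comes within roughly 10% of voltage clamp.

Regress log baseline-normalised fluorescence, ln(F/F0), on ln(K/4) above 10 mM, with an intercept. Potassium does not dominate every HEK culture, so compare the slope, |z|, with 0.7. Suspect underestimation at 1 or more, and overestimation, possibly twofold or greater, well below 0.6. Give the model ΔV = (25.4 mV/|z|) × ln(F/F0) if the line is straight near 0.6–0.7, and otherwise calibrate electrically.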